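A mutant of the protein LC3 that cannot be joined to lipid is used to test whether membrane recruitment requires that modification. It can stay diffuse in stimulated normal cells yet form spots in cells unable to lipidate any LC3, possibly because the native lipidated protein otherwise takes its place. In general, performance among rivals may say little about what a component could do without them.

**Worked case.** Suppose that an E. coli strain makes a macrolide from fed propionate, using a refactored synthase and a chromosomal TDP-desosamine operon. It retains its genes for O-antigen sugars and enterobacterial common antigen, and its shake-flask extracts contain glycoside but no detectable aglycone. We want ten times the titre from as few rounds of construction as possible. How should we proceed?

Like the LC3 mutant, the desosamine pathway is being judged only in the presence of native competitors. These are the enzymes that turn TDP-4-keto-6-deoxy-D-glucose into surface sugars. The resemblance suggests removing them, but there is a difference in diagnosis. The mutant visibly fails, whereas the sugar pathway appears to succeed. For unresolved reasons, its introduction can reduce polyketide output thirtyfold or more while all that remains is glycosylated. The synthase then takes the blame.

An absence of aglycone thus leaves room for large gains from sugar supply. Measure that room by growing a matched strain without the sugar operon, and expressing the producer's total molar output as a fraction of this strain's aglycone. If the fraction is small, inactivate rmlC, wecDE and vioAB where present, leaving rmlA and rmlB to make the precursor. A rise of about tenfold is plausible, though its size may vary between strains. Next test extra sugar genes on a plasmid in the deletion host, and only then refine the synthase.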